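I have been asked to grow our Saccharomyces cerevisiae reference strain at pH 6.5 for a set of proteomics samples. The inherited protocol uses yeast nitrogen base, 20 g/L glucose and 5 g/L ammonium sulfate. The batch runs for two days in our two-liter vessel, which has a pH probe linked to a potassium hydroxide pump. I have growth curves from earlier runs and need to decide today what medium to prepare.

My first thought is that ammonium uptake releases acid, so an uncontrolled flask of this medium would end up near pH 3.4. In a flask I would use 2.5 g/L each of ammonium sulfate and urea, whose effects on pH largely cancel, with very dilute citrate-phosphate. That avoids the slow growth that can come with urea alone and the long lag caused by stronger buffer near neutrality.

But this vessel doses base. The acid is neutralized as it appears, so there is no accumulating drift for the medium to counter. Changing the nitrogen source would only make my protein profiles harder to compare with earlier ones.

I will prepare the inherited recipe. I will calibrate the probe, fill the base reservoir, prime the line and set the controller to 6.5 before inoculating. During the run I will check a sample on the bench meter to confirm that the probe reads correctly. I will use the earlier growth curves to schedule sampling, and record density and pH with each harvest.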